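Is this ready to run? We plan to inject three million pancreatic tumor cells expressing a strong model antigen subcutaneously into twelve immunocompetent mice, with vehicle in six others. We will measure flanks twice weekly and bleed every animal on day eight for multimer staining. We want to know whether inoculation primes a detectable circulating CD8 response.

You are placing a very visible graft in a host equipped to destroy it, so some grafts may shrink or vanish. That damages an experiment when each data point requires an established tumor. In such work, one 200 µg intraperitoneal dose of depleting anti-CD8 at inoculation can preserve the cohort, with CD8 cells returning by about three weeks.

Your data, however, come from the blood of every inoculated mouse. An animal that rejects its graft answers the question just as well as one that keeps it, and depletion would remove the very response you are asking about.

Go ahead with immunity intact. Bleed all eighteen mice as scheduled, and compare multimer-positive frequencies between groups regardless of tumor growth.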